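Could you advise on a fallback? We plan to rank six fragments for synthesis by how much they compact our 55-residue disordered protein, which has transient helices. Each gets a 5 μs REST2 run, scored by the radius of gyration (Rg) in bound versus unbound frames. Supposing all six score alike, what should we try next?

Look at where each score gets its zero: from whatever the treatment left untouched. Such remainders can be biased when uptake is selective and sampling finite. Your fragments probably catch compact conformations, so all six could look like compactors without shrinking anything.

Unbound frames can run about 1 Å above the ligand-free protein, even after passing convergence tests, and that can supply all the apparent compaction. Add one simulation without ligand, using the same force field, box, ladder and duration, and rescore every bound ensemble against it. Then plot Rg jointly with helicity and count the compact helical population, varying both cutoffs. That population can rise at constant mean size, so it may separate your fragments. Rank them only on differences that exceed the errors.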